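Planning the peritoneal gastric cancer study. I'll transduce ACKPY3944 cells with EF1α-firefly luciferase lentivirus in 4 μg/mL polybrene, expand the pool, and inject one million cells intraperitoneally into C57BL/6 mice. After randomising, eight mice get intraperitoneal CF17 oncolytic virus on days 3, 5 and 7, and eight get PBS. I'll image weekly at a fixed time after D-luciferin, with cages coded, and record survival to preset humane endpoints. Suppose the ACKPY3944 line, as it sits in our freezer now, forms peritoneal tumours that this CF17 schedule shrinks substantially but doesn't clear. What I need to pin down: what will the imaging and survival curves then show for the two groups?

Your assumption concerns the frozen line, while the mice will receive a labelled derivative, so the first question is whether labelling changes its response. To remove a substantial treatment effect, it would have to make most cells resistant to CF17. Luciferase has no expected role in poxvirus entry or replication, polybrene and any acute response to transduction will be gone after expansion, and a pool averages out insertion-site effects. Unless the culture passes through a severe bottleneck, any shift should be small.

Luciferase is also a foreign antigen in immunocompetent mice, so it could slow growth or add to virus-induced immunity. It would change the answer if controls rejected their tumours, or if treatment selected strongly for dark cells. However, luciferase-labelled tumours commonly grow progressively in C57BL/6 mice, and a million cells of a tumorigenic line is a substantial challenge. A modest effect is possible, but wholesale rejection is unlikely, and both arms carry the same label.

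Finally, ascites and bulky, poorly perfused deposits can reduce the light detected per cell. This mainly affects advanced disease, so it may flatten the late control curve and understate the gap, but it should not hide the earlier separation.

I would expect the PBS group's signal to climb over the first few weeks, with those mice reaching humane endpoints first. The CF17 group should show a substantially lower signal by the first or second weekly scan, remain detectable, and then rise as the residual tumour regrows. Weekly imaging may miss the initial dip, so this could look simply like delayed growth. The CF17 survival curve should shift to the right, with a longer median survival but most or all mice eventually reaching an endpoint. The size of that delay will depend on the depth of the response and the rate of regrowth.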